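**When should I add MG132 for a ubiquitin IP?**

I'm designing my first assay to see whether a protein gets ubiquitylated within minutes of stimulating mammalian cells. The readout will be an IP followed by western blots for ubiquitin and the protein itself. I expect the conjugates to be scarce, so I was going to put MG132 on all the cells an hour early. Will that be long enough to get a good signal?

A ubiquitin smear reflects how fast conjugates are made as well as how fast they are removed, and an inhibitor given in advance can reduce both. In human cells, an hour of 50 µM MG132 strongly suppresses the ubiquitylation of DDB2 that follows UV. The p97 inhibitor NMS-873 does the same at 10 µM. The likely reason is that free ubiquitin gets used up before the stimulus arrives.

If you treat every dish, then, a negative blot could mean either that your protein doesn't respond or that you prevented the response. Experience with these drugs is mixed across labs, and suppression isn't established for other stimuli or ligases, so let a pilot decide.

1. Set up four matched dishes: vehicle alone (A), vehicle with stimulus (B), MG132 alone (C), and MG132 with stimulus (D). The vehicle pair is the most important addition to your plan, since it shows the response with no drug to interfere.
2. Use exactly the dose and lead time you intend to use later, with the same amount of solvent in each dish.
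3. Harvest all four at the same interval after real or mock stimulation. Lyse under denaturing conditions, for example in 1% SDS, so that ubiquitylated binding partners don't come along. Dilute the SDS before the IP, and include a Benzonase digestion if your protein binds chromatin.
4. Run the IPs together, and image ubiquitin and your protein without saturating either signal.
5. For each lane, calculate R = ubiquitin signal / recovered protein signal. Divide every R by the R for dish A.
6. Using those normalized values, compare B − A with D − C. Don't skip C, because a heavy smear in D might be basal material that collected during the hour.

If D − C matches or exceeds B − A across repeats, go ahead with MG132 on that schedule. If it comes out lower, drop the pretreatment and stimulate untreated cells.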